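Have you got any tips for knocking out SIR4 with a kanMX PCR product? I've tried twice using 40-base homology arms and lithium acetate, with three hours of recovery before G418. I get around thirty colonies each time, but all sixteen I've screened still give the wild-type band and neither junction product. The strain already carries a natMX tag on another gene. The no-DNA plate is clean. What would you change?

Your kanMX is most likely replacing the natMX. The two cassettes share the TEF promoter and terminator, which offer a few hundred bases of homology on each side and easily outcompete your 40-base arms. Patch the sixteen colonies onto nourseothricin. If they've become sensitive, that's your answer.

Here is what I'd change:

1. Select for both markers. Recover as before, then plate on YPD with 200 µg/ml G418 and 100 µg/ml nourseothricin, so that swaps can't grow. Expect far fewer colonies. If you still have the old plates, replica them onto both drugs first, as a correct clone may be among those you haven't screened.

2. Lengthen the arms to 300 to 500 bases. The easiest way is to amplify the sir4Δ::kanMX allele, with its flanks, from a deletion collection strain or another verified knockout. Otherwise, add the flanks by fusion PCR. Transform about 1 µg into log-phase cells. Combined with double selection, this is what I'd do next.

3. Use a marker with no shared sequence if that still fails. K. lactis URA3 with its own promoter and terminator works well in a ura3 strain. Switching to hphMX or HIS3MX won't help, since they have the same TEF ends.

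4. Alternatively, delete SIR4 in the untagged parent and add the tag afterwards, again with double selection. Crossing is awkward because sir4Δ cells don't mate unless you cover them with a SIR4 plasmid.

If the sixteen are still nourseothricin resistant, the cassette has probably gone in elsewhere, so check the arms' sequence and orientation against your strain and move to long flanks. Also check that the template plasmid has no yeast origin, since carryover would give the same result. The pFA6a series is fine.

In a haploid, loss of mating makes a quick first screen, so replica onto a tester lawn and pick the non-maters. Confirm those with both junction PCRs and loss of an internal SIR4 band, and check that the tag is still there.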